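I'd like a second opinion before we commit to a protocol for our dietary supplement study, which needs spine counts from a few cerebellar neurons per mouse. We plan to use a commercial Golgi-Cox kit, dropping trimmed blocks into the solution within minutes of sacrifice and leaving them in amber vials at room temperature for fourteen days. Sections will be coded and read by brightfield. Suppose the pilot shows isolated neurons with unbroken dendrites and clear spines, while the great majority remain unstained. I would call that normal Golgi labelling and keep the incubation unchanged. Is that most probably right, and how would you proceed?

Is it worrying that most neurons stay blank? No. Golgi methods typically fill only a few percent of cells, and that is what makes single dendrites readable. Does that leave enough? A mouse cerebellum holds on the order of 200,000 Purkinje cells. Even one percent gives about two thousand. You could lose most to trimming, overlap and cut branches and still have far more than you need.

Could the solution have failed to penetrate? Small ions cross a few millimetres of tissue in hours to days. Your blocks are trimmed, and fourteen days is ample. Poor impregnation would also tend to give patchy or interrupted dendrites, whereas yours would be continuous. Would a longer soak help? It might add cells, but it could also add background and overlap. You have no shortage to fix.

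What about damage before staining? A delay of minutes is normal for this method, and amber vials limit light exposure. Clear spines on unbroken dendrites argue against meaningful deterioration. Could the supplement change which cells stain? I cannot exclude that, but nothing here suggests it.

Can brightfield resolve the spines? Resolution with an oil objective is about a quarter of a micrometre, and spine heads are around half a micrometre wide. Purkinje spines are crowded, and some will hide behind the shaft. Your counts will therefore run below the true density. That is the ordinary limit of the method, and it still allows a coded comparison between groups.

I think your reading is very probably right. This is normal Golgi labelling, so keep the fourteen days and go ahead as planned. Count comparable dendritic segments from the same cell type and lobule, and treat the mouse as the unit of analysis.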